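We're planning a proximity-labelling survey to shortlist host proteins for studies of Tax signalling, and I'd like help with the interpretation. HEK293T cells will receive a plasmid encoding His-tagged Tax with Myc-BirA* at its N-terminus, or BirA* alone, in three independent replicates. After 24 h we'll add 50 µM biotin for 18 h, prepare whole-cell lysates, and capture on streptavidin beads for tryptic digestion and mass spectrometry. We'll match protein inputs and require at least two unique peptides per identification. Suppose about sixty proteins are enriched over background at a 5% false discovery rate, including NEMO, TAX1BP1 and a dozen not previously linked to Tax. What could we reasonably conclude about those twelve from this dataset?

I start with what BioID needs from its bait. It was developed on a nuclear lamin, a stable protein with a fixed address, and it relies on the fusion reaching the right place and labelling accessible lysines nearby. Tax moves between the nucleus and cytoplasm, so eighteen hours of labelling will pool several neighbourhoods. That loses spatial detail but suits a shortlist.

Could the roughly 35 kDa ligase misplace or disable Tax? To undermine the survey, it would have to put most of the bait somewhere irrelevant or mask its main binding surfaces. Recovering NEMO and TAX1BP1 argues against both. I cannot infer that every function survives, but a partial defect would more probably lose partners than invent all twelve.

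I also wonder about abundance, because Tax activates NF-κB and CREB, whereas BirA* alone does not. A strongly induced protein could collect more background biotin despite matched total inputs. That might explain an occasional hit, but it is unlikely to explain most of them, and checking input levels of the favoured candidates would settle it.

I would conclude that the twelve are reasonable candidates for proteins lying near Tax, within roughly 10 nm, at some point during labelling in HEK293T cells. The data do not establish direct binding or a signalling role. The 5% false discovery rate implies roughly three false hits among the sixty, possibly concentrated among the new ones. I would rank them by enrichment and consistency, then test association and knockdown effects on Tax signalling, ideally in T cells.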